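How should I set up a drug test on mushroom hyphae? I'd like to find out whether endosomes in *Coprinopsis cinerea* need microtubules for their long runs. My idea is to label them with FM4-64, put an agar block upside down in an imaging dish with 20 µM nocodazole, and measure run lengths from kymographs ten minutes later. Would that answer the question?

Best answer: Only if you can see that the microtubules have gone. In *Podospora anserina* on upside-down blocks, even 175 µM leaves bundles, whereas 350 µM promptly clears nearly all of them. That comes from images without counts, other labs' results are mixed, and it may not carry over to your mushroom. Check for yourself by mounting a tubulin-reporter strain exactly as planned and stepping from 20 up to 350 µM, with a corresponding DMSO control for each dose. Use an ordinary dose if it works, and make your treated kymographs only from bundle-free cells.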